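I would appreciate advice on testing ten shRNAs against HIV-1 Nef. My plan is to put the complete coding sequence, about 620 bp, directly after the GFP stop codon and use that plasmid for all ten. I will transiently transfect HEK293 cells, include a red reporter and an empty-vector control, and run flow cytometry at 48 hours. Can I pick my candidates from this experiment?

Yes. Whole-gene reporters cause trouble when the insert is long: in transfected HEK293 cells, most hairpins against Gag, Pol and Env show reduced knockdown on 1.5–3 kb inserts. The remedy there is to use fragments of 425–650 bp. Your entire insert is 620 bp, already within that range, so there is nothing to split.

Normalise green to red and then to the empty vector. Go ahead with your single reporter, select hairpins above 75% knockdown with near-control red signal, and confirm those on the native transcript as usual.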